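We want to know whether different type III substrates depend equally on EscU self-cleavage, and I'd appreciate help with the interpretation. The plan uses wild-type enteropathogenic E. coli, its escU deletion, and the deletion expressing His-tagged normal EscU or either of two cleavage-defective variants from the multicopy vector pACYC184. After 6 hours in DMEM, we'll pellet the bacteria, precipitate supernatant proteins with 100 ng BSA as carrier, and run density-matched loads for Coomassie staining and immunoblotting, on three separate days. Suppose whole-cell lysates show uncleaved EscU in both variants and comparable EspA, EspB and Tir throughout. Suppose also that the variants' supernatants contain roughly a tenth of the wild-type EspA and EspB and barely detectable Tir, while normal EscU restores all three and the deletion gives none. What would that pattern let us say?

Suppose we got this wrong despite clean controls. One route is that excess variant EscU makes cells leaky, which the deletion cannot reveal because it makes no EscU. But leakage would have to supply a tenth of normal EspA and EspB secretion while releasing almost none of the Tir present in the same cells. That selectivity makes leakage unlikely, and normal EscU from the same vector restores the usual pattern. Probing supernatants for a cytoplasmic protein would check it cheaply.

The other route is comparing band strength across antibodies. If wild-type Tir is already faint, a tenfold fall could leave it barely detectable. We can size this on the same blots by running wild-type supernatant at 1 in 10, 1 in 30 and 1 in 100.

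We could say that self-cleavage is needed for efficient secretion of all three proteins, that the defect is in export because cellular levels hold up, and that uncleaved EscU still supports some translocator secretion. The likeliest reading is that Tir depends on cleavage more strongly than EspA and EspB do, which we can state firmly if its band falls clearly below the 1 in 10 lane. Extending that to effectors generally would need more than Tir.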